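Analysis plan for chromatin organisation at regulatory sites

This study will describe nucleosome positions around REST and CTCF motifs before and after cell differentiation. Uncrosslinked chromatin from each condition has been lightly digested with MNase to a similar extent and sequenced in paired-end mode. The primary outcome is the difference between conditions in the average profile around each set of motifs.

Flanking profiles will use 162–188 bp fragments, and the canonical 138–161 bp class will be excluded. Central fragments of 122–137 bp will be analysed independently, because conventional windows risk counting bound complexes as nucleosomes. As evidence across laboratories is mixed, we will validate both windows by plotting length against motif offset where binding is strongest.

Central CTCF signal may include fragile nucleosomes. Conclusions about particle identity or factor loss will therefore await condition-matched factor ChIP and H3 ChIP at light and heavier digestion levels.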